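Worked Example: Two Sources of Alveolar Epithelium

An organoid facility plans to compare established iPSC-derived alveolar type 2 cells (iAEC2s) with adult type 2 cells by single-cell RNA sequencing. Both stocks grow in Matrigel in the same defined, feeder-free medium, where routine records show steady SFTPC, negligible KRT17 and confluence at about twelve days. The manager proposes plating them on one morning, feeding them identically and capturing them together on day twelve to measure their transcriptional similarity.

Both populations already keep their identity in a shared medium without fibroblasts. The manager's matched design is therefore appropriate.

Matching causes trouble when primary cells depend on feeders, as they do in CK+DCI. Extending MRC5 support to iAEC2s can then lower SFTPC and produce KRT17-positive transitional cells within a week. In that setting, one grows iAEC2s alone for about seven days and primary cocultures for about 21, ending on the same date. Here there are no feeders to provoke that response and no difference in growth time to offset.

The facility should plate both stocks together, use the same medium and matrix lots, and capture on day twelve as proposed. It should sort live cells without selecting for SFTPC, calculate Pearson correlations over about 3,000 variable genes, and compare maturation scores within cell cycle phases. Uncultured cells from the same donors remain a useful reference, because culture itself reduces maturation and immune gene expression. The results can be read in the usual way, as a comparison of two cell sources under common conditions.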